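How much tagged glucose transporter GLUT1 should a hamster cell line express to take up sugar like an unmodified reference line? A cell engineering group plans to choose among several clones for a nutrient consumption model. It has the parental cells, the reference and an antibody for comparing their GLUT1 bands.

Uptake equals transporter abundance multiplied by activity per unit of transporter. Equal bands therefore give equal uptake only if that second factor is shared. For SLC7A11 in human cancer cells, it can differ: a low expresser given tagged protein can need more than a naturally moderate line for similar cystine uptake. That need not extend to GLUT1 in hamster cells, but measuring transport avoids the assumption. Assay labelled deoxyglucose uptake per microgram of protein, including clones with bands stronger than the reference, and choose the clone whose uptake agrees with the reference's.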